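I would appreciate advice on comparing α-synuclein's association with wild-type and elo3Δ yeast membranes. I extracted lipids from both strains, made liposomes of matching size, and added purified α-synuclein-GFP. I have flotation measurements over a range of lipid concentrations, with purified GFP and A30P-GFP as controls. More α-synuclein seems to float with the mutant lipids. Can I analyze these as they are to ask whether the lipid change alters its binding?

Yes, your controls suit that question. ELO3 deletion complicates experiments in living yeast because those cells can mishandle abundant membrane-targeted proteins generally. Even inert GFP with a plasma membrane anchor moves into puncta, so claims of specificity there need that control. You added purified protein to liposomes, where there is no trafficking to disrupt and no growth to impair.

Go ahead with a standard binding analysis. At each lipid concentration, divide the floated signal by the total recovered signal and subtract the fraction found at the top of a gradient without liposomes. Plot this bound fraction against measured lipid concentration, keeping protein concentration constant. If the curves approach saturation, compare the lipid concentrations giving half-maximal binding.

GFP checks for carryover and binding by the tag, while A30P shows how a weakened binder behaves. Repeat with independent lipid extracts so that one preparation does not decide the answer. A reproducible shift supports altered binding to the mutant lipid mixture, although it will not identify which lipid is responsible.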